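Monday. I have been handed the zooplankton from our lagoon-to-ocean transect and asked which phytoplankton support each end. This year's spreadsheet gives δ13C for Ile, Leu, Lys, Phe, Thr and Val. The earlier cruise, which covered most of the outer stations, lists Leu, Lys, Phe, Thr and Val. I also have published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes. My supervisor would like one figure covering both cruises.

My instinct is to keep the shared columns, but that throws away isoleucine. I could lose lysine and still expect four distinct groups. Losing isoleucine lets diatoms overlap with prasinophytes, and those are the likely matches for my reef and offshore animals respectively. I could erase the transect's main contrast just by joining spreadsheets.

I don't know how severe the overlap will be, since the evidence comes from one library. I'll make two culture tables, one with six amino acids and one with five, and centre each row on its own mean within each table. After dropping one redundant column, I'll fit linear discriminants and count leave-one-out mistakes for every pair of groups.

If those two merge, I'll request isoleucine for the earlier cruise. Until it arrives, only this year's samples get four-way assignments, and the older ones get a pooled diatom and prasinophyte class. The joint figure can show Phe, Thr and Lys by station, all centred over the shared five.

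I'll also check distances from the clusters, because animals supported by cyanobacteria would still receive one of my labels.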